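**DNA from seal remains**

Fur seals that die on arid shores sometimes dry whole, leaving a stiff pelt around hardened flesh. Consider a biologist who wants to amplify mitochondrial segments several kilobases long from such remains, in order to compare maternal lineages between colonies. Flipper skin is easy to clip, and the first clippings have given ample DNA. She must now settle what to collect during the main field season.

She should collect deep muscle as well and freeze it. Long PCR requires templates that span the entire target, and an ample extract may contain hardly any. In mummified dolphins, skin supplies more and purer DNA, yet frozen muscle can supply less fragmented DNA, probably because overlying tissue shields it while drying slows decay. Reports are inconsistent even for dolphins, and applying the idea to a furred animal is an extrapolation that she must test.

From each seal, she cuts back muscle from well beneath the pelt, taking enough for multiple preparations because each may yield little. She stores it bagged at −20 °C with nothing added, as ethanol at room temperature may preserve its fragment length less well. A matching flipper clip goes into 96% ethanol.

For the first few animals, she sizes both extracts by electrophoresis and looks at how much DNA exceeds her amplicon length. Large molecules could belong to bacteria, so she also tries her seal-specific primers on each. Those results, rather than concentration, determine which tissue she uses for the rest.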